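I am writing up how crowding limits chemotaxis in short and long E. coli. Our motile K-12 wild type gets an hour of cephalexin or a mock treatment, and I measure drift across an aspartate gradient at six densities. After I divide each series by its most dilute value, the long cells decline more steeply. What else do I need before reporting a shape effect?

You need to exclude aggregation, which cephalexin can greatly enhance in cells expressing Antigen 43. Adhesion grows with encounters, so dividing by dilute drift leaves its effect in your curves.

Run a settling or microscopy comparison of both cultures at maximum density for the full assay duration. If this adhesin produces clumps, repeat both series with its gene, flu, deleted. First establish that deletion preserves untreated chemotaxis and collective flow, and that treated mutants remain separate and swim normally. Until adhesion is excluded, the steeper decline cannot be assigned to shape.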